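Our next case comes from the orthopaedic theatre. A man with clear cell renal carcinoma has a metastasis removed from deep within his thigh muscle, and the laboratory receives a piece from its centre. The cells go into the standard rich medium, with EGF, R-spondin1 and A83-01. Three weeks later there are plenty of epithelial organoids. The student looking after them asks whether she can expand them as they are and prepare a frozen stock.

Yes, she can. Think about when that medium would give us trouble. If you cut a tumour out of a kidney, you usually bring some normal tubules along. Those cells benefit from R-spondin1 and A83-01, while the cancer generally manages without both, provided it has EGF. With that kind of specimen we drop the two supplements, and we confirm our choice by taking factors away from tumour and normal cultures alongside each other.

Now, where did her tissue come from? It came from skeletal muscle. There are no renal tubules there, and no normal epithelium of any other kind. She may see some fibroblasts or immune cells early on, but those do not make epithelial organoids. The competitor we would be selecting against never entered the dish, so she has no reason to redesign a medium that is working.

She should split the cultures when they are ready and freeze vials at an early passage. As with any new line, she should test for mycoplasma and compare histology, mutations and copy number with the tissue it came from.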